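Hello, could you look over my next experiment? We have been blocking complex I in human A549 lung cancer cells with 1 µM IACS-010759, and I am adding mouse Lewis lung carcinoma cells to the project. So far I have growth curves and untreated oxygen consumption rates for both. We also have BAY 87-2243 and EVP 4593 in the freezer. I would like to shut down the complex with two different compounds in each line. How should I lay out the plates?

Give the first plates over to titrations, because your A549 dose may leave the mouse enzyme partly active. Allow for roughly fivefold more IACS-010759 and twentyfold more BAY 87-2243, although EVP 4593 may shift only twofold. These guides rest on few lines, so let your own curves decide.

1. In both lines, span low nanomolar concentrations to beyond 5 µM IACS-010759, at least 20 µM BAY 87-2243, and several hundred nanomolar EVP 4593. Match DMSO throughout.
2. Record basal respiration, then add inhibitor, oligomycin, separately optimized FCCP, and rotenone with antimycin A.
3. Subtract the final rate from each FCCP rate and divide treated by vehicle. Take the lowest concentration that brings this fraction near zero. Basal respiration can disappear while capacity remains.
4. Expose parental cells and matched NDUFS3 knockouts to that concentration for 72 hours with pyruvate and uridine. The knockouts lack functional complex I, so any slowing relative to their vehicle control is off-target.

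Carry forward two compounds that abolish maximal respiration and spare the knockouts, even if their doses differ widely between lines.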